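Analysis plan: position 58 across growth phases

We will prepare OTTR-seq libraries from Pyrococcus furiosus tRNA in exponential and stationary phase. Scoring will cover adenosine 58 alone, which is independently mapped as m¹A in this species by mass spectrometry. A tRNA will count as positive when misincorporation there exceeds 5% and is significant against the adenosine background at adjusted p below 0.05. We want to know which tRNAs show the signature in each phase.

A hasty decision to tighten the cutoff to 10% would wrongly score as negative any tRNA with a real, significant signal between 5% and 10%.

The stricter figure has its place in searches that include G and C. In archaeal OTTR-seq, those bases show more misincorporation than A and U at positions with no known modification, and they often pass both a 5% cutoff and a test against their own background. A survey of every position under one cutoff can therefore report modifications that do not exist.

Every position scored in this study is an adenosine, and the identity of its modification rests on separate evidence. A rule demanding over 10% at G/C and over 5% at A/U would return exactly the same calls as ours.

We will therefore calculate the A58 rate from mature reads for each adequately covered tRNA, test it against the adenosine background, and report it as positive in a given phase when adjusted p is below 0.05 and the rate exceeds 5%.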